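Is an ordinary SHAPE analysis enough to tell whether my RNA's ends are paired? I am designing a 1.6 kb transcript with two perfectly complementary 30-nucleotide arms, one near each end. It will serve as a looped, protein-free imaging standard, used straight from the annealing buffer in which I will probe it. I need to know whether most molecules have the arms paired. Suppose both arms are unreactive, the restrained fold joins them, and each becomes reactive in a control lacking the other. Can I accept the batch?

Accept the batch on that result. Two quiet arms, each depending on the other for its protection, together with a model that joins them, are good evidence that the designed duplex predominates.

The case in which a restrained fold misleads is a search for biologically functional contacts. In refolded plant viral RNA without proteins, it leaves out some distant pairings that the virus needs. Part of the reason is that few molecules in the probed sample contain them, and SHAPE averages over all the molecules.

Your standard is used in the same state in which it is probed, and your question is about the majority. There is no cellular fold or protein-assisted state to infer, and a rare, short-lived alternative would not change the answer. An average over that tube is exactly the measurement you want.

Process the reactivities as usual and run the single SHAPE-directed fold over the full length. When it shows the pattern you describe, record the arms as paired in most molecules and take the batch to imaging.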